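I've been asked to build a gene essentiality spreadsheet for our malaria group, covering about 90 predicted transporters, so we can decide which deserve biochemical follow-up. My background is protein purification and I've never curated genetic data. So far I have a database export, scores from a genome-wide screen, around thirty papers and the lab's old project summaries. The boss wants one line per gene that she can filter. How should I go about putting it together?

Build two sheets: an evidence log with one row per gene per experiment, and a summary with one row per gene for your boss. Agree with her first which species and life stage matter, because essentiality depends on both.

- Key everything on current PlasmoDB gene IDs, since names and older IDs vary between papers.
- In the log, record source, species, stage, method, original score and result. Import the export and screen first, then add papers and lab summaries, marking unpublished work.
- In the summary, give the ID, name, predicted substrate, screen prediction, essentiality call, confidence and a one-sentence justification. Add size, transmembrane helix count, closest human homologue and any successful expression.
- Restrict calls to a dropdown of essential, growth defect, dispensable, conflicting, undetermined and no data.

Give most weight to conditional knockouts and verified deletions, reserving "essential" for genes whose verified inactivation stops proliferation. Record failure to obtain a knockout as undetermined until independent genetic evidence settles it, even if the source says "likely essential". A construct or locus problem recurs in every attempt, so in a redundant family most genes that resist disruption can be dispensable. Flag promising ones for a conditional knockout.

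Transposon screens can wrongly call genes essential, especially short ones with few insertion sites. Check whether your export already contains the same screen, so you don't count it twice, and label P. berghei results as orthologue evidence.

Try ten genes first, including a familiar one such as PfATP4, and have your boss filter them before you do the rest.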